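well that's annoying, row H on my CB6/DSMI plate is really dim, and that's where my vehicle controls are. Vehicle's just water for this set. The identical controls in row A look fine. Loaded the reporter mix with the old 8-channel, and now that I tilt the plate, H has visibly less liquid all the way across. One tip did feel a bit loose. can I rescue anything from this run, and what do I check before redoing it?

You can probably rescue most of it. The loose tip almost certainly underfilled row H, so exclude that whole row, record why, and normalise to the identical controls in row A. Don't scale H up or top it up now, because the missing reporter changed the concentrations as well as the volume.

Check that rows B to G have even liquid levels and that their starting fluorescence is sensible for what's in them. If so, and row A has at least three controls that agree within your usual scatter, the run is usable. Row A is an edge row, so confirm any borderline effects, and repeat anything that was only in H.

Before redoing it, fit fresh tips firmly, draw up water and hold the pipette upright for 20 seconds, watching for drips or uneven levels. Then weigh a few dispenses from the suspect channel and a neighbour, remembering that 100 µL should weigh about 100 mg. If fresh tips cure it, it was just seating. If that channel still runs low, suspect its cone or seal and borrow another pipette until it's serviced.

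Next time, put the vehicle controls down a column so one bad channel can't take out a whole set. A quick fluorescence read before starting the reaction will catch underfilled wells while you can still replace them.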